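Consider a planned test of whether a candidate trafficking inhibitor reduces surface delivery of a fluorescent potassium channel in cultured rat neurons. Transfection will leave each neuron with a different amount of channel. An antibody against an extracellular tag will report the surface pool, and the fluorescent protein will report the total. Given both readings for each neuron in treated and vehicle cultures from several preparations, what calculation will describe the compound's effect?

Surface signal depends on how much channel a neuron makes and what share it delivers. To estimate delivery, take T = surface ÷ total, with both signals background-corrected and unsaturated.

Now group neurons by total fluorescence. If group b contains a fraction f(b) of them, the overall mean is the sum of f(b) × mean T(b). Common expression levels therefore dominate, and a loss confined to rare bright neurons barely registers. Dividing by total signal does not remove that weighting.

A larger loss in bright cells is known for VSVG in HeLa cells depleted of SEC23A. For this compound in neurons, it has to be tested.

It follows that you should keep healthy expressing neurons, including the brightest and the surface-negative, and set common bins before comparing treatments. Calculate 1 − (treated mean T ÷ vehicle mean T) per bin and preparation. Check that expression matches, shift the boundaries to test the conclusion, and image more neurons where bins are thin.

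Pool if the loss is flat across well-sampled bins and overall expression is similar. Otherwise, report it bin by bin.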